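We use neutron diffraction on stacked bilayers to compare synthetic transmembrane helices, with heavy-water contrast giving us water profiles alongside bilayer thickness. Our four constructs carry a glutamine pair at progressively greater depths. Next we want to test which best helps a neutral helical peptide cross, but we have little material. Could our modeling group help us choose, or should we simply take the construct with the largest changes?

Ask for the modeling. Midplane glutamines can promote crossing through dry loss of lipid tails, so water and thickness may misorder your constructs.

Have each construct and polyleucine simulated in matching coarse-grained bilayers, with replicas lasting at least a microsecond. Tally tail beads in a central slab 1.0 nm thick, out to 2.0 nm from the helix. Prefer the greatest mean loss relative to polyleucine, and count water to decide close cases. Outcomes have been inconsistent across labs, so compare calculated barriers for your pick and the wettest construct before committing material.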